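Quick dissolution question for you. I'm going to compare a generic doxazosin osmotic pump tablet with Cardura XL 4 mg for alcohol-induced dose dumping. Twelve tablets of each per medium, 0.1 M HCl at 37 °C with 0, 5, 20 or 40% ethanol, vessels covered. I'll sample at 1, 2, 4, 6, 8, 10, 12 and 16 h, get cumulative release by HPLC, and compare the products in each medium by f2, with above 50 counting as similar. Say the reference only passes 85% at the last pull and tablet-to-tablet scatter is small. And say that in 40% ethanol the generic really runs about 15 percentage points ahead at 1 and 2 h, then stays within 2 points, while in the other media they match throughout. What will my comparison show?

Since the reference only passes 85% at 16 h, all eight time points count, and your small scatter makes f2 valid to use. The question is whether averaging across those points will bury the early gap, so it is worth doing the arithmetic.

The score is 100 − 25 × log10(1 + mean squared difference). In 40% ethanol, the two early points contribute 225 each, and the other six contribute at most 4 each. That totals 450 to 474, giving a mean of 56 to 59 and an f2 of about 56. Failing would take a mean of roughly 100, or early gaps of about 20 points.

That matters because the first two hours are the window of interest for dose dumping, when the tablet could actually meet concentrated alcohol in the stomach. Fifteen points is an extra 0.6 mg of doxazosin, released when an osmotic tablet should be delivering very little. Dissolution alone won't tell you whether that causes hypotension, but it is a real formulation difference. I would prespecify a separate comparison of early release, with confidence intervals and against each product's ethanol-free control, and sample every 15 minutes for the first two hours.

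As planned, your comparison will call the products similar in all four media, with f2 near 100 in three and about 56 in 40% ethanol, so the verdict will miss the generic's early alcohol-driven release.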